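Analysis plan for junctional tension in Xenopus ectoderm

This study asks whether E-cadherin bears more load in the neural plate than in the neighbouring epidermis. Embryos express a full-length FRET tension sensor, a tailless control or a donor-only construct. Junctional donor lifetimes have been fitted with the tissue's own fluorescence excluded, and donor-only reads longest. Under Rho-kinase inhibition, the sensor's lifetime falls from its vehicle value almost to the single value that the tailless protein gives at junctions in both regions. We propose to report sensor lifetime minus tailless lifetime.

The relaxed sensor approaches the tailless value from above, and that value is the same at junctions in both regions. This is how an unloaded reference should behave, so we will subtract it as proposed.

Subtraction misleads when a truncated protein sits in the wrong compartment, varies between regions or reads longer than its sensor. Limited evidence points to that last problem for nuclear envelope sensors in mouse embryos. None of these conditions applies here. The small gap remaining after treatment is compatible with incomplete inhibition and calls for no correction.

The analysis will proceed as follows.

1. We will use the existing junctional lifetimes. Autofluorescence has already been excluded, so no refitting is needed.
2. We will average junctions within each region of each embryo. Embryos will be the replicates, because junctions from one animal are not independent.
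3. We will calculate the baseline as the mean of the tailless embryos' values, then obtain Δτ = τ(sensor) − τ(tailless) for each region of each untreated sensor embryo. A larger Δτ means less FRET and greater tension. Confidence intervals for Δτ will include uncertainty in the baseline.
4. The primary test will be a paired comparison of neural plate and epidermis within sensor embryos. We will report the mean difference and its 95% confidence interval. The common baseline cancels in this contrast.
5. Where efficiency is useful, we will calculate E = 1 − τ(sensor)/τ(donor-only), using the donor-only construct as the reference for zero FRET.
6. The figure will show each embryo's paired values, with the tailless baseline at zero and the inhibitor and vehicle groups alongside.

Conclusions will be stated as relative tension on E-cadherin. We will not convert lifetimes to piconewtons, since these references provide no force calibration.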